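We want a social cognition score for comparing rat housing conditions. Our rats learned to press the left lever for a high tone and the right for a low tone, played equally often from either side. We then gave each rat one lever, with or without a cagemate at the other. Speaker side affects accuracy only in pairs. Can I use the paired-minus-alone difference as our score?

First count how often each lone rat presses for its own tone and for the other one. Your training never taught waiting, and a rat that always presses scores 50% whichever speaker sounds, making your baseline zero automatically. If both rates approach 100%, teach go/no-go with centrally presented tones, rewarding correct waits as well as correct presses. Retest both conditions once pressing is clearly selective. The side effect may then emerge without a cagemate. Evidence for that comes from limited primate work, and labs disagree, so check it in your rats before calling the score social.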